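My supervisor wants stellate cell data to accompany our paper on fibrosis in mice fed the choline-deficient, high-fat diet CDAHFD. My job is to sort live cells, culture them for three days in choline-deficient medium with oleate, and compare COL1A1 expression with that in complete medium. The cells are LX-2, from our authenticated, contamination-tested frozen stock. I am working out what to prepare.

Seeing CDAHFD next to stellate cell culture makes me stop and ask where the cells have been. When they come straight out of a mouse that has spent months on that diet, cultures can be contaminated every time, even in hands that keep chow preparations clean. The likely source is gut bacteria lodged in the liver, and the remedy is antibiotics in the digestion mix and all later buffers. I would also have to allow for easily damaged, droplet-laden cells that glow green and seem to be stellate cells.

Mine are an established human line from a tested vial. No mouse tissue enters this experiment, and removing choline from a dish provides no route from a gut. Nor is there a liver digest containing different populations to separate.

So routine practice is right. I will thaw and expand the cells, sort on scatter and a viability dye in ordinary buffer, and seed equal numbers. With normal aseptic handling and a matched oleate carrier control, I can harvest RNA on day three.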